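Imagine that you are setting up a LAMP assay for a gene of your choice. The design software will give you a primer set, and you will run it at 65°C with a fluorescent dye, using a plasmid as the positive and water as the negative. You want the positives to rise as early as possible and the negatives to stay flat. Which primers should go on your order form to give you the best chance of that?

Order several versions of the inner primers. FIP begins with a segment called F1c, and BIP begins with B1c. These form the stems of the looped product, and convention puts them at 20-22 nucleotides, melting at about 60-65°C. Yet shorter stems often give a faster or cleaner reaction, so a search confined to conventional designs can miss the best assay. At 16-18 nucleotides, expect roughly a quarter off the time to threshold, though background may remain. Perhaps shorter primers misfold less, but that idea has not been tested.

The best length differs between sets, so you screen. First, trim both stems together from their 5′ ends in two-base steps, giving pairs at 18, 16, 14 and 12 nucleotides. Change nothing else, and keep the untrimmed pair as your control.

Second, calculate the nearest-neighbor Tm of each stem by itself. Concentrate on 12-17 nucleotides with Tm above 45°C.

Third, follow replicate positives and three or four no-template controls per pair for 90 minutes. Pick the fastest pair whose worst control shows minimal signal. If background persists, go shorter, because some sets clear only at 35-40°C. Near 10 nucleotides, amplification can slow badly. Some sets never improve, and some lengths add background.

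Now, this benefit is established for one gene, at thousands of plasmid copies in a mix containing guanidine, and the effect on detection limit is unknown. For scarce template or other conditions, give both the original and your candidate three strong positives, eight negatives and eight replicates at the lowest input the original usually detects. Put the low-copy products on a gel, where true products make ladders and false ones tend to smear.

If the candidate is faster or cleaner and detects as often, confirm it with 20 negatives and a replicated dilution series in your sample matrix. Otherwise, keep the original if it is adequate, or move to another site.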